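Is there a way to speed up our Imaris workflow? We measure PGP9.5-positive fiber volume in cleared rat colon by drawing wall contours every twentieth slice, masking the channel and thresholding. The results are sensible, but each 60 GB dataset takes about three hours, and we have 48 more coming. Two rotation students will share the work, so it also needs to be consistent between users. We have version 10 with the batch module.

Yes, the biggest saving is to replace hand contouring with an automatic wall surface. Build it from autofluorescence, or from PGP9.5 background if that's your only channel, starting with 10 to 20 µm smoothing and a size filter to remove debris. If thresholding includes luminal contents or fat, try the machine learning segmentation in 10.1 onward, trained on both groups.

Then mask PGP9.5 and create the fiber surface with background subtraction and saved parameters. Convert everything to .ims beforehand, work from a local SSD and run batches overnight. Test one file first, because masking between the two surface steps may need a manual step or script in your installation.

Validate on five or six datasets you've already measured, including the dimmest and brightest. Compare both wall and fiber volumes, checking that any bias is similar across groups, then freeze the settings and rerun the older data too. If automatic outlining fails, draw contours on a copy downsampled fourfold and import that surface into the original. Keep fiber measurement at full resolution, since downsampling loses thin axons.

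Give the students coded files, a mix of groups each, and a one-page guide showing when to correct a mask. Have both process the same three datasets first, so you catch disagreements before they divide up the rest.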